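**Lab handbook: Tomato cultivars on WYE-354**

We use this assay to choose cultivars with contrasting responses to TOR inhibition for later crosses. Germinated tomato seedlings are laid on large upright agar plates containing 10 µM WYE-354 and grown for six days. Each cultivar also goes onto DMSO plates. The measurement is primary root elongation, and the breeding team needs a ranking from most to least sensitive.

1. Pour fresh replicate plates with equal DMSO throughout, and store them in darkness, so that storage and solvent do not confound the ranking.
2. **Mark every tip at transfer and at each 24-hour interval.** In Arabidopsis, this compound can stop working after a day or two. If that happens in tomato, final lengths will make sensitive cultivars look tolerant. The evidence is narrow, so treat your first run as a pilot.
3. Look for crystals while marking, since precipitation is a suspected but unproven cause.
4. Scan with a ruler on day six and measure each segment separately. Running totals blur recovery.
5. **Divide each day's mean treated segment by that cultivar's mean control segment for that day.** This allows for both vigour and age.
6. Plot these ratios and fix one window for all cultivars while inhibition persists. Including days when ratios have returned to 1 dilutes the contrast. If inhibition stays level, totals will do.
7. Rank within that window, and show the full curves so that recovery remains visible.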